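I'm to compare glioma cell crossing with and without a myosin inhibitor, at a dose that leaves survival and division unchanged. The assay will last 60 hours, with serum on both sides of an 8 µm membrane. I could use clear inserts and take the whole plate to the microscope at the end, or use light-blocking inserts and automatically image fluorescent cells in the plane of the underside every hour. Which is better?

Toxicity is the obvious worry over so long an exposure, but the chosen dose takes care of that.

More troubling is that the automated option watches a place that cells can leave. If retention is weaker than assumed, the target slips into a fraction nobody examines. Chemists extracting fluorinated pollutants from milk can lose most of them from amine-coated particles in an acetone wash meant for fat, probably because the binding is partly hydrophobic.

For me, the underside is the particle surface and the lower well is the wash. Inhibiting myosin may loosen adhesions, so the hourly curve could flatten while cells were still coming through. I would then mistake shedding for slowed migration.

I'll take the clear inserts and examine the whole well. Cells in long transwell assays can cross and drop off, and although that is only a suspicion for this line and drug, counting below will settle it. I'll count the undersides, pellet the lower medium for viable floaters, and fix the floors with 70% ethanol. Eight random floor fields should do, or the entire floor if cells are patchy. I'll convert field counts to surface totals and report retained cells, shed cells and their sum.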